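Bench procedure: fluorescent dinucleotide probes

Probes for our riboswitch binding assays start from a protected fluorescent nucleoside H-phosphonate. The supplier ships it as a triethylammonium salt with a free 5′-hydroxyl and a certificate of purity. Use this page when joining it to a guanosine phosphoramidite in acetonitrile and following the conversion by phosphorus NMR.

This salt may dissolve poorly, whichever activator you choose, so retain the detritylation treatment.

1. Verify that the fluorophore and protecting groups survive acid.
2. To improve acetonitrile solubility, stir with dichloroacetic acid (9 equivalents) and water (10 equivalents) in dichloromethane (24 mL per mmol) for 10 minutes, then add pyridine (18 equivalents).
3. Concentrate and co-evaporate three times from dry acetonitrile. Skip purification, because residual pyridinium dichloroacetate probably drives coupling.
4. Check that the residue dissolves in acetonitrile, as the benefit is not established across substrates. Then add the amidite without activator.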